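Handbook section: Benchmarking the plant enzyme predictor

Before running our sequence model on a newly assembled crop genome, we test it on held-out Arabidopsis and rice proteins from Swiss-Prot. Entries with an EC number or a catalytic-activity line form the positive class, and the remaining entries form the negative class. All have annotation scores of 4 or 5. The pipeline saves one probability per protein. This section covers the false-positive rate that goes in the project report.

1. Collect every negative's names, families, Gene Ontology terms and cautions, because even richly annotated entries may record catalysis outside the EC and activity fields.
2. Grade each as enzyme (explicit catalytic annotation), likely enzyme (name or family only), nonenzyme (known noncatalytic role, no catalytic evidence) or uncertain. Hide predictions so they cannot sway you.
3. Compare the fractions flagged, since enrichment in the enzyme grades suggests that mislabels inflate the rate.
4. Report the overall rate beside the nonenzyme rate, with and without uncertain entries, because clear nonenzymes may be easier.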